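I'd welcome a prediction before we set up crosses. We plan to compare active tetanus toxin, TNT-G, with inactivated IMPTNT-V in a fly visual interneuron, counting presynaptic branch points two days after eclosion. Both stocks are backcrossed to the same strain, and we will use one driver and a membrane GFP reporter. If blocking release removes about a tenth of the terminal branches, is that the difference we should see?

Most people would ask about genetic background first, but your backcrossing deals with that.

What catches my attention is that both groups receive something, and nothing tells you where an undisturbed sample would lie. When a reference pushes the same way as a treatment, only the treatment's excess is visible. People testing antiviral coatings meet this with bare steel, which can itself deplete recoverable virus during long wet contact. A working coating then looks ineffective until it is compared with inert plastic.

Your equivalent of the steel is IMPTNT-V. If it also trims terminals, you will see less than a tenth, and might conclude that release is irrelevant. I can't say how much less, or whether your cell is affected at all.

The specific concern is that IMPTNT-V can slightly alter branching and may have residual activity. The evidence is sparse, but even a slight shift matters at your effect size. Add a cross giving driver and reporter alone in the same background, and image all three together. Estimate TNT-G minus reporter-only, IMPTNT-V minus reporter-only, and TNT-G minus IMPTNT-V, each with a confidence interval. Test your predicted tenth against the first, and use the second to judge how much the control conceals.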